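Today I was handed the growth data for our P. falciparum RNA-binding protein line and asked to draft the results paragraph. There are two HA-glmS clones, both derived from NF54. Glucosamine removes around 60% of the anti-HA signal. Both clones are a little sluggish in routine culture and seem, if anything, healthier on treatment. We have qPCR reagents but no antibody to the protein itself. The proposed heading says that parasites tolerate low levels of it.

I cannot call the levels low without measuring NF54. The cassette might have raised expression, with glucosamine merely undoing the excess. That would fit the sluggish cultures, but anti-HA cannot test it against an untagged parent.

I will grow NF54 and both clones with and without glucosamine, taking three biological replicates matched by stage. Lacking an antibody, I will run RT-qPCR within the unaltered coding region, corrected for primer efficiency and normalised to a reference gene. I must label RNA as a proxy for protein.

I need B, untreated clone over untreated NF54, and r, treated clone over untreated clone. Their product, W, is the fraction of wild type remaining, and all three need error estimates. With r at 0.4, a B of 2.5 would mean no depletion whatever.

I will also compare growth across all arms for three cycles and check that NF54 is unaffected by treatment. High B with rescue would suggest overexpression. For now, my draft will say only that HA signal fell about 60% relative to untreated clones.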